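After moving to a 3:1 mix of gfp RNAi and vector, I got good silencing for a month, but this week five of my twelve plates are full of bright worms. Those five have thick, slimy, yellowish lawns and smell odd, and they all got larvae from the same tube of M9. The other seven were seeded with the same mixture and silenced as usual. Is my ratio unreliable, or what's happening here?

Your ratio is fine, since the same mixture worked on the other seven plates. That tube of M9, or the larvae in it, almost certainly carried a bacterial contaminant that overgrew the lawns, so the worms ate little of the RNAi strain.

For the next run:

1. Discard the five plates and exclude their data. Keep the seven, provided their lawns stay normal.
2. Retire the tube. To confirm the source, spot about 50 µl on antibiotic-free LB, alongside your M9 stock and fresh sterile buffer, and leave for two days at room temperature. Growth from the stock means that bottle must go too.
3. Bleach gravid adults from a clean plate, wash the eggs three times, and hatch them in fresh sterile M9. Washing larvae alone won't work, because they carry bacteria in their guts.
4. Seed the same 3:1 mix on fresh carbenicillin and IPTG plates, leaving one without worms and giving another only M9.

If the slime returns on the untouched plate, replace the plates and restreak both bacterial strains from frozen stocks. If it appears only after adding M9, the buffer is responsible, and if only with worms, bleach again or thaw a clean stock. Single-use M9 aliquots will help keep it from coming back.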